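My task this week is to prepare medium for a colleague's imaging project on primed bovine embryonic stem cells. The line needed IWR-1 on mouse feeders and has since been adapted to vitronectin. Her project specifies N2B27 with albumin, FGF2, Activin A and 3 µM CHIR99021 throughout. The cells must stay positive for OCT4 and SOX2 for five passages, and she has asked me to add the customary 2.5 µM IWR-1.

The CHIR99021 in her recipe activates WNT signaling. IWR-1 can become dispensable for four passages or so when leaving feeders apparently removes the WNT source, and that would call for a withdrawal test with an agonist challenge. Reports on that are mixed, so it needs checking line by line.

Here the agonist is present every day. I would expect it to erase OCT4 and SOX2 unless IWR-1 is there too. I will add the 2.5 µM she requested and confirm both markers with our normal staining.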